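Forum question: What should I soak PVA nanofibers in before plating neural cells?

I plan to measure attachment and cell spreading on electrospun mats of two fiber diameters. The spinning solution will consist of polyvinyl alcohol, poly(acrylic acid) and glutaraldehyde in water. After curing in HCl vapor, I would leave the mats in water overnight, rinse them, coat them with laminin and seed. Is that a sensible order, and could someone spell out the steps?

Attachment on these mats depends on the adhesive molecule still being there when the cells need it, which intact fibers alone can't tell you. That becomes a problem when a short adhesion peptide is blended into the spinning solution. It leaches in water over about a day, and cells clump or detach. Such mats need 12 hours in 1 M NaOH as their first soak, followed by washes in medium.

Your spinning solution contains no peptide, though. Adhesion will come from laminin, which goes on after the soak, so the soak cannot remove it. Water is the right choice, and your order is fine.

1. Stir 10% w/v PVA with 0.2% w/v poly(acrylic acid) at 85 °C for 12 hours.
2. Let the solution cool to 25 °C, add glutaraldehyde to 2%, and spin your two kinds of mat.
3. Warm the mats at 60 °C for 40 seconds, then give them 2 minutes in HCl vapor in a fume hood.
4. Soak them overnight in water. Rinse with sterile buffer until the pH holds steady, so that leftover acid doesn't reach the protein or the cells.
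5. Coat with laminin at 10 µg/mL, using the same time and temperature for both diameters. Leave a few mats uncoated as a baseline.
6. Seed equal numbers of cells. After a few hours, shake the attachment plates at 50 rpm for 10 minutes, remove the loose cells and count the rest. Without shaking, you may include cells that have only settled.
7. Measure cell area on parallel mats at your chosen time.

Expect the laminin to support spreading. Cells on the uncoated mats will clump in prolonged culture, which is normal for bare PVA and doesn't mean that the soak went wrong. Go ahead with water, then coat and seed as you planned.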